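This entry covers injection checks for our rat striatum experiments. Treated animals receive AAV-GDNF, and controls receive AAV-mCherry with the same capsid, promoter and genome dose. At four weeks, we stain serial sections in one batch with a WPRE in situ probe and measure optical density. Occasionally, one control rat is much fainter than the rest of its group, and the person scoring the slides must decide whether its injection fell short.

Flag that rat as a probable poor injection and run the usual checks. Faint, punctate signal despite good delivery is expected when a vector lacks an open reading frame, but this control encodes mCherry.

1. Compare its density with the other mCherry rats at matching levels, because density within one construct tracks delivery.
2. Check a positive-control probe, because degraded RNA also weakens staining.
3. Inspect the needle track, because reflux or misplacement can explain the shortfall.
4. Apply the preset exclusion rule without viewing outcomes, so that the decision stays unbiased.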